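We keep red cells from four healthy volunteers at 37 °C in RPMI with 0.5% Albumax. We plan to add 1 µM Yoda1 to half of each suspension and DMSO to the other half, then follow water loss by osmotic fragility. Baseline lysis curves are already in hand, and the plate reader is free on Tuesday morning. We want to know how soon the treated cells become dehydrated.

Most people would borrow the 30-minute incubation that works in saline and add an hour or two for safety. In this medium, that schedule ends too soon.

To see why, work backward from the readout. A dehydrated cell can take up more water before bursting, so it lyses at lower tonicity. Water leaves only when the cell loses net solute. Yoda1 opens PIEZO1, admitting sodium and calcium, and calcium opens the Gardos potassium channel. Water loss therefore follows potassium lost minus sodium gained.

With 2 mM calcium in saline, that difference becomes measurable within 30 minutes. RPMI supplies only 0.42 mM, which probably limits Gardos activation, although other ingredients may contribute. The mechanism suggests a delay, but its length is empirical: expect overlapping curves through roughly 3 hours and detectable dehydration at about 6 hours. The design follows from this.

1. Sample at 0.5, 3, 6 and 24 hours, each time with the same volunteer's DMSO control. The last two samples matter most.
2. Show that the drug works by giving 1 µM for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4.
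3. Add 10 µL of each suspension to 250 µL of graded hypotonic saline. Wait 5 minutes, centrifuge and read the supernatants at 415 nm.
4. Fit four-parameter sigmoids to find C50, the tonicity of half-maximal lysis. Dehydration makes ΔC50 = C50(Yoda1) − C50(DMSO) negative.
5. Confirm late shifts with pellet water, (wet mass − dry mass)/dry mass, corrected for trapped medium. Check that potassium loss exceeds sodium gain.

An early shift confined to saline points to a medium-dependent delay. If saline also fails, check the drug and assay. The evidence for this timing is limited, and smaller changes may come earlier, so add intermediate samples once your pilot brackets the onset.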